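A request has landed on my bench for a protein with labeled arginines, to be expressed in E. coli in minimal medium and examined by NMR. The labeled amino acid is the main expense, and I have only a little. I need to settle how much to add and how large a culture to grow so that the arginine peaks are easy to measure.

My instinct is to stretch the supply, but that risks wasting all of it. With ubiquitin in BL21(DE3) in M9, labeling stays low up to about 40 mg/L and is high at 80–120 mg/L. That isn't established for other proteins, and labs get differing results, so I'll check small cultures by peptide mass spectrometry before scaling up. Given my limited stock, the first thing to try is less culture, even though that means less protein. I'll start at 100 mg/L and size the flask to the label I have.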